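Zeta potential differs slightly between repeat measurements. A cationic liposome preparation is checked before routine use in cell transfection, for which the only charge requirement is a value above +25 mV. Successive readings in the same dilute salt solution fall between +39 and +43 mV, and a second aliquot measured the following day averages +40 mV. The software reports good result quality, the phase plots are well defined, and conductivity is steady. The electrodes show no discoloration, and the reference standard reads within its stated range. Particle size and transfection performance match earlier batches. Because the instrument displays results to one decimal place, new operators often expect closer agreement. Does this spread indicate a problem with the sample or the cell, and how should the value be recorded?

No, this spread does not indicate a problem with either the sample or the measurement cell. Readings from +39 to +43 mV vary by about 5% around their midpoint, which is normal for zeta potential. The quality checks and next-day result support the measurement, and even the lowest reading clears the requirement by 14 mV.

Record the mean and standard deviation of the actual readings to the nearest millivolt, in a form such as "+41 ± 2 mV, passes requirement of above +25 mV". Include the number of readings, dispersant, pH, conductivity and temperature, and list the next-day +40 mV separately. The preparation can be used without further testing.

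For new operators, add a line to the procedure explaining that differences of a few millivolts are expected and that the decimal place reflects only display resolution.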